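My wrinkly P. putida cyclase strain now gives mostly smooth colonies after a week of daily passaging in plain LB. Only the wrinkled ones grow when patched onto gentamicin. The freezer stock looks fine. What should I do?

Your strain is almost certainly losing its cyclase plasmid, assuming that is what carries the gentamicin marker. Making matrix is costly, so plasmid-free cells quickly take over in plain LB. A mutation in the cyclase or matrix genes would normally leave the smooth colonies resistant.

Discard the passaged line and restart:

- Streak the freezer stock on gentamicin at your usual concentration (typically 10 to 30 µg/mL) at 30 °C, and pick a few wrinkled colonies.
- Keep gentamicin in plates and broth, and start each experiment from a fresh streak and a single overnight culture.
- If the promoter is inducible, leave out the inducer until the assay.
- Vortex well before transferring, because wrinkly cells clump and stick to the glass, so sampling the broth favors smooth ones.

To check retention, plate the culture on plain LB and patch about 50 colonies onto gentamicin. Nearly all should grow. If smooth but resistant colonies appear later, sequence their plasmid and retransform the parent with a verified prep, since selection only maintains the marker.

If you need long runs without antibiotic, put an inducible copy of the cyclase in the chromosome with mini-Tn7, checking that one copy still gives wrinkles. Repeat any measurements made on the passaged cultures, as those were mixed populations.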